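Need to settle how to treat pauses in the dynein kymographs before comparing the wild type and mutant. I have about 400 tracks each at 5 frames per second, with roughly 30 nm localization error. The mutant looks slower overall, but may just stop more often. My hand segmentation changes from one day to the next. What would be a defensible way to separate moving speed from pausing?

I'd use automated change-point fitting to split each track into constant-velocity segments, with identical settings for both genotypes.

Start with a minimum segment of 1 second, and call segments below 100 nm/s paused. Frame-to-frame velocity noise is about 210 nm/s, but a one-second fit reduces that to roughly 40 nm/s. Tune the penalty on simulated tracks with your noise, and check that stuck motors score as paused.

Report moving speed, pauses per moving time and pause duration, comparing across independent experiments. Then halve and double both cutoffs to see whether the conclusion holds.

If mutant speeds approach the threshold, use a two-state hidden Markov model instead. Subsecond pauses can still masquerade as slower movement, and resolving those needs faster, brighter imaging.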